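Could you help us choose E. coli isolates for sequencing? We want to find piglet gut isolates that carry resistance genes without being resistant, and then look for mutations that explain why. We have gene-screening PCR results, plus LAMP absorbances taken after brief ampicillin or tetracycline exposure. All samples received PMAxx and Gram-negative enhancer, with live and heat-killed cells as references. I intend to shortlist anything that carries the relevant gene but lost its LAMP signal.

Hold the shortlist until you have checked the phenotypes. Your staining mix can extinguish the signal of resistant E. coli after ampicillin, so isolates with perfectly functional genes could fill your sequencing run. Your references would give no warning, since the enhancer spares living cells that have not seen the drug.

1. Mark the present ampicillin negatives as indeterminate.
2. Obtain a confirmed resistant and a confirmed susceptible strain for each antibiotic. Cross drug and no drug with three treatments: no PMAxx, PMAxx only, and PMAxx with 1× enhancer. Add heat-killed and no-template controls. This comparison matters more than anything else here.
3. Use roughly 10^7 CFU/mL initially, with final concentrations of 16 µg/mL ampicillin or 8 µg/mL tetracycline. After 30 minutes at 37°C, stain with 25 µM PMAxx in the dark for 10 minutes, and photoactivate on ice for another 10.
4. Express each absorbance as signal-to-noise, (sample − blank)/(no-template control − blank). Put the no-template replicates on this scale too, and score anything above their mean plus two standard deviations as positive.
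5. For each drug, pick the treatment under which the exposed resistant strain remains close to live cells and the susceptible strain becomes negative. Ampicillin should favor PMAxx only. Tetracycline will probably need the enhancer, without which susceptible cells can keep their signal and you would miss real candidates.
6. Check the choice by qPCR. Subtract undyed Ct from dyed Ct, looking for a live-like difference in exposed resistant cells and a greater one in susceptible cells.
7. Rescreen the collection with both exposed strains in each run. Failure of either makes that run indeterminate and calls for a corrected repeat.
8. Confirm previously indeterminate isolates and every sequencing candidate by broth microdilution.

These conditions have a narrow evidence base, may depend on resistance mechanism and can still give false susceptibility. Use pure cultures, because mixed or dilute samples have not been validated.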